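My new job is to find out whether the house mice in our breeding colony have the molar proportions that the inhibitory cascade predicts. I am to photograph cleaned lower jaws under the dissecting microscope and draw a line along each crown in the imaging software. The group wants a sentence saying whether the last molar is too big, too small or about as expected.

One line per crown would only let me say "longer" or "shorter." In cotton mice, the third molar comes out above prediction by length and below it by length-times-width area, on the very same teeth. That hasn't been established for house mice, but it gives me reason to find out before writing "big." I also have no grounds for declaring either measure the true size.

The extra work is one line across each crown. I'll use complete rows, take maximum length and width for all three molars, and multiply to get areas. Both analyses must contain the same animals, or I could mistake a difference between mice for a difference between measures.

For each animal I'll compute D = (M3 − 2 × M2 + M1)/M1 separately for length and area, with positive meaning above prediction. A bootstrapped 95% interval on each mean seems a sensible check, and one straddling zero will read "no clear departure."

If both intervals sit on the same side of zero, the group gets one sentence naming both measures. Otherwise, it gets two.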